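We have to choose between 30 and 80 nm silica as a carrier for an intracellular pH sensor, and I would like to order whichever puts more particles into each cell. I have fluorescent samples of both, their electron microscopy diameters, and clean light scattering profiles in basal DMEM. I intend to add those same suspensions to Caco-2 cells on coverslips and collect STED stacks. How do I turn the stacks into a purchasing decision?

Your choice depends on usable counts, so put serum in the exposure medium. Silica that scatters like single particles in basal DMEM can still build micrometre-sized agglomerates on cells. They saturate avalanche photodiodes and offer watershed segmentation no minima to divide. Weaker excitation then makes single particles disappear. Serum suppresses these masses, probably by coating the silica with protein.

1. Give both sizes the same number concentration, using N = C/(ρπd³/6). Here C is mass concentration, d is your electron microscopy diameter, and ρ is about 1.8 g/cm³. For 9 × 10¹⁰ particles/mL, you need about 2.3 µg/mL at 30 nm and 43 µg/mL at 80 nm.
2. Dilute each aqueous stock just before use into DMEM with 10% fetal bovine serum. Replace the medium with 1 mL per well in a 12-well plate, incubate for 5 hours at 37 °C under your usual CO₂, wash twice and fix.
3. Examine one coverslip per size before continuing. These conditions have little support beyond one lung cell line, and serum proteins can mask small particles in light scattering. You want separate spots without large surface clumps. Otherwise, lower both doses. Check membrane integrity by lactate dehydrogenase release.
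4. With the membrane labelled, record whole cells using 30 nm pixels and 130 nm steps. Deconvolve, apply Otsu thresholds, split by watershed, and keep objects wholly within the filled membrane outline.
5. Tabulate objects and estimated particles separately. For an agglomerate of width w, calculate w/d for a chain, 0.91(w/d)² for a sheet and 0.74(w/d)³ for a sphere. These are rough, since blur widens spots and bleaching hides faint ones.

One spot can conceal several 30 nm particles, so choose a winner only if the ranking survives all three models. That ranking will apply to delivery in serum.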